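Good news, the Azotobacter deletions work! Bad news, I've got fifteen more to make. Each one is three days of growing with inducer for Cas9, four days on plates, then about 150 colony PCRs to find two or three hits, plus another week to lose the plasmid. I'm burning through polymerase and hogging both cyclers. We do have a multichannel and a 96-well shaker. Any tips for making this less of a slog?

I'd pool the PCRs now and run the deletions in parallel, then work on that 2% hit rate.

1. Pick 192 colonies into two 96-well plates, grow them, and pool each row. That's 16 PCRs plus 12 per positive row, and you can stop once you have two clean clones.
2. Use a primer spanning the deletion junction so wild type can't swamp the signal. First check that it detects an existing mutant mixed with eleven parts wild type.
3. Run 10 µL Taq reactions on 1 µL of diluted, boiled culture.
4. If Cas9 toxicity caps your inducer dose, try a pulse, since cells can briefly survive much more. Grow uninduced, induce for one generation at about five times the growth-arresting concentration (within what Cas9-free cells tolerate), and plate without inducer. This could save days and help weak guides, unless the promoter is saturated or repair is limiting. It may not transfer to Azotobacter, so check survival and hit rate against your current induction.
5. Separately, try your usual inducer dose in the plates, if it isn't there already, so unedited cells keep getting cut. On one target, also compare two or three guides and one versus three days of induction, since long growth can favor escapers. If your homology arms are short, extend them to about 1 kb.
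6. Start curing without antibiotic as soon as you have a hit, and patch for plasmid loss while confirming it. Adding sacB for sucrose counterselection is worth testing before you build fifteen vectors.

Staggered batches of four or five will let the waits overlap. Azotobacter can carry many chromosome copies, so restreak and check each cured strain with both flanking and internal primers. A lingering wild-type copy can take over again.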